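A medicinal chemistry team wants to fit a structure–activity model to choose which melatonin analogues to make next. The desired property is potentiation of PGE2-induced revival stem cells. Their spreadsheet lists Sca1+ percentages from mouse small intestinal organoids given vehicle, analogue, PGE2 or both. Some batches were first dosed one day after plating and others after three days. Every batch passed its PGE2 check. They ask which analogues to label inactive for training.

Derive the label from what generates the signal. As a simple model, write the Sca1+ percentage for dosing age t as

S = B(t) + a·A(t) + p·P(t) + a·p·k·Y(t).

Here a and p equal 1 when analogue and PGE2 are present, and 0 otherwise. B is background, A and P are the separate effects, Y is spontaneous YAP activity, and k is the analogue's ability to sustain it.

Subtracting across four age-matched conditions leaves

I = (both − PGE2) − (analogue − vehicle) = k·Y(t).

Y is elevated for about 72 hours after plating and then declines. With Day 3 dosing, I can therefore approach zero even when k is large. The quality check measures only P(t), which stays positive at both ages. Pooling these batches could thus teach the model to mistake scheduling for chemistry.

Leave late negatives unlabelled. Retest with analogue on Day 1, PGE2 on Day 2 and harvest on Day 3, alongside 500 µM melatonin. Train on those early interactions. The YAP-sustaining mechanism is inferred from the parent compound, so check key analogues at both ages with equal exposures.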